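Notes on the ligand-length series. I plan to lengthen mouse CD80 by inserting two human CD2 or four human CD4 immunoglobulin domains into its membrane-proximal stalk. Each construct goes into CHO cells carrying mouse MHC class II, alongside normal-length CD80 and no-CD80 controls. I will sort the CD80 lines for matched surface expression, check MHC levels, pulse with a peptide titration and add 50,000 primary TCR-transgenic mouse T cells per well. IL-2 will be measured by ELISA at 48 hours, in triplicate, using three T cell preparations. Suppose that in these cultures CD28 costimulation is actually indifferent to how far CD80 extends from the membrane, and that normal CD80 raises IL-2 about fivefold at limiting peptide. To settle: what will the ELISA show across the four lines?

Your ELISA measures the IL-2 secreted minus whatever has been consumed by 48 hours, so consumption is the first thing I would consider. Activated T cells raise CD25 and internalise IL-2, which can distort fold differences, particularly at low peptide. However, T cells receiving the same costimulation should make and consume it alike. Uptake could only separate your CD80 lines if they already stimulated differently, and the CHO cells are not a meaningful sink.

Further upstream, matched staining might conceal unequal functional ligand, or the spacers might bind something themselves. But the CD28-binding domain is unchanged, and sorting on surface stain excludes protein retained inside the cell. Human CD2's main partner, CD58, is absent from mice, and CD4 binds class II extremely weakly, so neither spacer is likely to add much signal. Your MHC check covers the other main source of differences between lines.

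Under your assumption, expect normal CD80 and both lengthened forms to give essentially overlapping titration curves, each about fivefold above the no-CD80 line at limiting peptide. All four should be near background without peptide, and the advantage of CD80 will probably narrow at high doses as the response saturates.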